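An early change can be erased while an experiment is still running. In non-growing yeast given labelled formate as their sole fuel, metabolites gain label and may later lose it, probably because starvation brings unlabelled reserves into use. Waiting longer then yields weaker evidence of assimilation.

Similarly, deleting a gene that mouse sperm precursors need can remove its protein within days. The deficient cells then die, leaving mainly those that escaped deletion. In each system, a delayed sample misrepresents what happened first.

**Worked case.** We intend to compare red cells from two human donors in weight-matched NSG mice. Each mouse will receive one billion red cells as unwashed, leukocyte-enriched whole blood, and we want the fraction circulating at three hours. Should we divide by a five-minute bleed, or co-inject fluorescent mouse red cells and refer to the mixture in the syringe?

The first option assumes that nothing important precedes the first observation, although a transient may already be at its height. That bleed corresponds to the delayed harvest, but because it is a divisor, its error spreads to later results. The donor whose cells disappear most at first could appear the better survivor.

Human cells are apparently partly sequestered within five minutes in these mice. For this product the baseline is therefore a trough, and normalized red cells tend to pass 100% over 2–4 hours, just when the donors would be compared.

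Choose the second option. Add about 20 µl of washed fluorescent cells, verify that they remain stable in circulation, and divide the three-hour human-to-tracer ratio by the ratio measured before injection.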